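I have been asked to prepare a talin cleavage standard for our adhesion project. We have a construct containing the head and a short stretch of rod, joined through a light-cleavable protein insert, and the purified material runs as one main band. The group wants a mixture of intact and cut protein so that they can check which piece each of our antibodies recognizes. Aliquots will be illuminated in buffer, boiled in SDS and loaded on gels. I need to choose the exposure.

Most people would put the tube under a 405 nm lamp and run a time course. Is there any reason for me to do otherwise?

Seeing talin beside a PhoCl-type insert makes me pause. When the aim is to disconnect talin within seconds in a living cell, I can't count on tension to pull such an insert apart. For that job I would use two chains joined by AsLOV2 V416L and Zdk2, and release them with weak 458 nm pulses.

But these samples get boiled in SDS. Once the backbone is cut, denaturation separates the pieces, however slowly they would have parted while folded. Nothing has to bear a load or let go on cue. A noncovalent pair would actually ruin the standard, since it would fall apart in the unlit lane too.

I'll keep the construct. I'll illuminate cooled aliquots for increasing times, run them beside a dark aliquot and stain for total protein. Then I'll take the shortest exposure that gives clear fragment bands without smearing and use it for the antibody blots.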